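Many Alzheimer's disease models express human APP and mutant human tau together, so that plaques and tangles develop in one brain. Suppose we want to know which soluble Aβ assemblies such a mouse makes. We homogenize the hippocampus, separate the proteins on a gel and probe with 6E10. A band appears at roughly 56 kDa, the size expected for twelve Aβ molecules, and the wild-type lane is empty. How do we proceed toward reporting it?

Run brain from a mouse expressing human tau without human APP before you call that band an oligomer. Such tissue can give a 6E10 band near 55 kDa, possibly through cross-reaction with tau. Wild-type mice lack both transgenes, so they cannot reveal this. Match age, region and extraction, and confirm that the control contains at least as much tau as your samples. If it shows the band, leave yours out of Aβ totals until it is identified. The evidence is limited and tau remains unconfirmed, so test whether immunodepleting tau removes the signal.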